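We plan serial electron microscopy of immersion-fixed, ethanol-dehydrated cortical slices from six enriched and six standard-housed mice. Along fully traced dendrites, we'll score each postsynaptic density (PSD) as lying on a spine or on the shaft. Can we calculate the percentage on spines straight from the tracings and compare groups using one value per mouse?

Whenever preserved anatomy stands in for living anatomy, ask what processing could have deformed. Some fly neurons lose their finest protrusions on fixation, probably through poor stabilisation, which spoils counts.

In slices like yours, spine heads can shrink while PSDs keep their size. Size estimates would start from ×1.22 for head diameter, ×1.81 for volume and ×1 for PSDs, and need checking against high-pressure freezing because labs' findings vary.

Your question, however, concerns where each PSD sits. A smaller head still carries its PSD and is still a spine, so shrinkage changes neither count. Use the uncorrected tracings, with one percentage per mouse.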